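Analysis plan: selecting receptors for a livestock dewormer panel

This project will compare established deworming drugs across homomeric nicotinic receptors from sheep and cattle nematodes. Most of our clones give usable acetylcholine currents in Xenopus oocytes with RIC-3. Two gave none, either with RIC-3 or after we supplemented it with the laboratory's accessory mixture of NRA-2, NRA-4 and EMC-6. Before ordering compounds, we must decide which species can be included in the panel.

Neither silent receptor will be excluded yet, because pooling individually effective helpers can abolish a current. Each will be retested with RIC-3 alone and with NRA-2, NRA-4 or EMC-6 added singly, separating even the two NRA partners. We will compare 12 to 15 oocytes per group on the same days, through at least day three, beside a working receptor. Since evidence for any particular helper is limited, the winner must repeat in another batch. A combination will be adopted only if it exceeds the best single addition. If all singles fail, pairs will be tested before we decide.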